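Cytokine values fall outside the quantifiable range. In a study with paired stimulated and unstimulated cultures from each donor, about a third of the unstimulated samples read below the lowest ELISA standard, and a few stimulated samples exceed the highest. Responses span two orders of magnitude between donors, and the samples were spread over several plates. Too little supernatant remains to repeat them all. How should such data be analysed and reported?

Keep the out-of-range samples as censored observations, and analyse log concentrations with a mixed-effects censored (Tobit) regression. Dropping them, or substituting zero or half the limit, biases estimates when a third of a group is affected.

1. Establish each plate's lower and upper quantification limits from standards with acceptable recovery and precision, typically within 20%, or 25% at the extremes. Multiply by each sample's dilution factor, and do not extrapolate beyond the curve.

2. Use the remaining supernatant on the high samples first. A 1:10 or 1:20 dilution needs very little, and recovers your strongest responses. Include a few in-range samples to check agreement between runs. Repeating the low samples only helps with a more sensitive assay.

3. Fit stimulation as a fixed effect and donor as a random effect, giving each censored value its own limit. Adjust for plate, and allow the variance to differ between conditions. In R, brms can do this. If each donor's pair shared a plate, plate effects largely cancel. If stimulated and unstimulated samples were on separate plates, you need shared controls or bridging reruns to separate plate from treatment.

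4. Check the conclusion with a paired sign test, which works whenever you know which member of a pair is higher. Pairs with both values below the limit are uninformative. This is also the best fallback if there are too few donors for a stable model.

5. Report the limits, dilutions, reruns and numbers censored in each condition, along with the model's geometric mean ratio and 95% interval. Medians remain usable when fewer than half the values are censored, but your unstimulated lower quartile should be given as below the limit. Plot connected donor pairs on a log axis, with open symbols at the limits for censored values.

Individual fold changes involving a censored value are only bounds. For example, 800 pg/mL over a baseline below 8 pg/mL should be reported as more than 100-fold.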